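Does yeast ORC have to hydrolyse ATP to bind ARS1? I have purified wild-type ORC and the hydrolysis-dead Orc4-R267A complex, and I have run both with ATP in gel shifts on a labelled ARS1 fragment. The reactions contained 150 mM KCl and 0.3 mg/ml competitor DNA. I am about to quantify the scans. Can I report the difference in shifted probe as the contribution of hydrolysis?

Best answer: In gel shifts this stringent, ATP stimulates wild-type binding roughly sevenfold but does nothing for Orc4-R267A, although the mutant looks normal in milder footprinting. Your difference would therefore include a separate binding defect.

Suppress hydrolysis by giving wild-type ORC ATPγS instead. Run both proteins with ATP, ATPγS and no nucleotide, calculate shifted/(shifted + free), and normalise to wild type with ATP on that gel. Expect wild type to bind similarly with either nucleotide. If it does, you cannot blame the mutant's weak band on lost hydrolysis.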